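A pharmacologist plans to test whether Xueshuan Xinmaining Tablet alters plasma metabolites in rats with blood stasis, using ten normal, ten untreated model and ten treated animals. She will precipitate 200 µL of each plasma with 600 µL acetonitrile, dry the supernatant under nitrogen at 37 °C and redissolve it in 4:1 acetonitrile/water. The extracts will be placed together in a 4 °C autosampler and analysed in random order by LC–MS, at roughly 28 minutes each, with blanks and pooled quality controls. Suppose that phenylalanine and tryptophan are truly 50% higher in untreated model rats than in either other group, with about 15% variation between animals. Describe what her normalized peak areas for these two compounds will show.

Both amino acids should come through this preparation well. Acetonitrile denatures albumin and releases the tryptophan bound to it, drying at 37 °C under nitrogen is gentle, and the small quantities involved should redissolve with 20% water present. Any consistent fractional loss cancels when groups are compared.

The queue deserves a thought, since thirty samples plus blanks and controls will take roughly 16 to 20 hours, and tryptophan can oxidize. However, in cold, dark, deproteinized extracts, losses should be a few percent at most, and phenylalanine is more stable still. They would need to reach tens of percent to blur this effect. Random order also prevents them from systematically favouring one group, and the pooled controls would reveal a trend.

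If she uses a reversed-phase column, the acetonitrile-rich solvent could broaden or split these early peaks. With an injection of a few microlitres, that mainly affects shape, and it affects all groups alike, so integrated area ratios should survive. Normalization would cancel the difference only if the reference signal also rose by about half in model rats, which nothing here suggests, and these two compounds contribute little to total signal.

Her normalized areas for both phenylalanine and tryptophan should therefore be about 1.5 times as high in untreated model rats, with normal and treated rats close together. Scatter within groups should be roughly 15 to 20% including analytical variation. A few individuals may overlap, but with ten animals per group the difference should be clear.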